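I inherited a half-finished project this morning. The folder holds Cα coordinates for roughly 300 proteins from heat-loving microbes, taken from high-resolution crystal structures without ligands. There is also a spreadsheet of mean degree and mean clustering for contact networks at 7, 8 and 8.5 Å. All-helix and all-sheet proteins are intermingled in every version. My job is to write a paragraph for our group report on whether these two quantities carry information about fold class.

My first impulse is to write that they don't, since averaging discards how far apart the contacting residues are in sequence. But all three distances are generous enough to make triangles in sheets as well as helices. Their agreement tells me nothing about tighter networks.

Around 5.5 Å, a helix should keep the triangles within its turns while a sheet loses most of its own. At 5.0 Å, I would be left with nearly bare chains. A coarse scan could therefore jump straight over the answer.

I'll cover 5.0 to 6.0 Å in tenths, then continue in half-ångström steps to 8.5 Å, with consecutive residues linked throughout. Mean degree is twice the links divided by the residues. Clustering is the fraction of each residue's neighbour pairs that are linked, averaged over the protein. Each distance gets its own logistic regression on those two values. Training families will decide the distance, and untouched families will supply the accuracy for each class.

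My paragraph will state where separation starts and stops. For now, I can only claim overlap at the three distances tried.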